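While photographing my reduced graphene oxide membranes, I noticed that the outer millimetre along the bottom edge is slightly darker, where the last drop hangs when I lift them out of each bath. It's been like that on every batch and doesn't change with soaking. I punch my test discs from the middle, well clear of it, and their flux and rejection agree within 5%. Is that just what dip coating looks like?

Yes, that's a normal drainage edge. Liquid collects along the bottom as you lift the membrane, so a little extra material is left there on each dip, and even a slightly thicker layer of reduced graphene oxide looks darker.

Your discs come from well clear of it and agree within 5%, so there's nothing to fix. Keep punching from the middle, and base any thickness or spectroscopy measurements on that region too. If you'd like a tidier edge for photographs, touch the bottom corner to a lint-free tissue after each bath to wick off the drop.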